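Disabling something usually leaves a little of it working, and a little can be plenty.

Take a plant hormone receptor rebuilt to answer a synthetic chemical. You might think it deaf to the old hormone, yet high doses still trigger it weakly, probably because its pocket keeps some affinity. Two supposedly separate switches then interfere.

Or take the yeast proteasome, whose cap grips its core with three-residue tails. Clip one residue from the Rpt2 tail and the complex seems stable, possibly because the other two still hold on. Remove all three and the tail's contribution appears. In both cases, reduced was mistaken for gone.

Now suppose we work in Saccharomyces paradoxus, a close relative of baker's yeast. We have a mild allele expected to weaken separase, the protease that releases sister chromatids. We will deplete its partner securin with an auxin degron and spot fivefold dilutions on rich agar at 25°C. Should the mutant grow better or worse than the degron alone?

Depletion, like the clipped tail, may leave something functional. Securin both activates and restrains separase, so if you imagine it all gone, you predict cells short of separase, and a sicker mutant.

Here you need a fact that no analogy supplies. In baker's yeast, the degron can leave 10–20%, probably enough for activation but too little for restraint. Those cells suffer from excess separase: weaker alleles help, and stronger ones hurt. A true deletion can be sick with both.

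So suspect better growth, but check in this species. Give the degron strain either a centromeric plasmid carrying wild-type separase, ESP1, or empty vector, and use enough auxin for poor but measurable growth. If extra ESP1 hurts, expect your weak allele to help. If it rescues, drop that prediction, and if it does nothing, assign no direction.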